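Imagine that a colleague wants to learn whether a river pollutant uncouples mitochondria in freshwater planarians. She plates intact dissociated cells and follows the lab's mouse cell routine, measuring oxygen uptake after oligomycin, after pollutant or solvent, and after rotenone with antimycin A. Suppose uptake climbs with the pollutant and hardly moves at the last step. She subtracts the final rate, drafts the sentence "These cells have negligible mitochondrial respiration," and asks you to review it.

Her sentence assumes that the inhibitors worked, and nothing in the run shows that they did. Respiring cells can appear insensitive to this pair. The effect is known, on slim evidence, from intact larval cells of one tapeworm strain, and whether planarians share it needs testing. A dead stock could also produce her trace.

She should spend a few wells on planarian and mouse cells stimulated with the uncoupler FCCP, alongside cell-free blanks. Each gets vehicle, her normal inhibitor dose or ten times that dose from shared stocks, followed by an hour of recording. No response in either species calls for fresh stocks and an injection check. A planarian plateau that is clearly lower and cannot be lifted by uncoupler justifies subtraction under those conditions.

Should only the mouse cells respond, she can divide each well's pollutant-induced rise by its preceding rate, if that is well above the blanks, and compare with solvent. Loss of membrane potential, seen with TMRE dye at the same pollutant dose, would confirm uncoupling. I would withdraw the sentence until the check is done.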